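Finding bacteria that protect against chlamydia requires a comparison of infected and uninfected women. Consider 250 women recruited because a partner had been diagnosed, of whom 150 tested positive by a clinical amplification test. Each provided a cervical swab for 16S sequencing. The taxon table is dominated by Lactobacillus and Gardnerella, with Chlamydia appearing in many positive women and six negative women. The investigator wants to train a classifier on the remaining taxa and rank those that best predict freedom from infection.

A classifier learns its labels, so settle those six first. Dismissing their reads because the diagnostic has a better detection limit overlooks sampling: its swab may have missed a sparse infection or one at another site.

The infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se clinical sensitivity and Sp specificity. At 60% prevalence and near-perfect specificity, sensitivities of 90–98% predict about 3–13 infected women among these 100. Six fits comfortably.

Run replicate chlamydial qPCR on separately extracted cervical specimens, and endometrial specimens if available. Include blanks and women negative by both methods, since similar positivity there would undermine confirmation. Expect most of the six to confirm, unless sequencing blanks carry comparable reads or the reads track high-burden neighbors. That expectation rests on limited evidence, so let the qPCR decide.

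Relabel confirmed women as infected. Keep every diagnostic positive as infected too, because sequencing misses many infections. Then train the classifier, and repeat with the original labels to see whether the ranking of taxa changes.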